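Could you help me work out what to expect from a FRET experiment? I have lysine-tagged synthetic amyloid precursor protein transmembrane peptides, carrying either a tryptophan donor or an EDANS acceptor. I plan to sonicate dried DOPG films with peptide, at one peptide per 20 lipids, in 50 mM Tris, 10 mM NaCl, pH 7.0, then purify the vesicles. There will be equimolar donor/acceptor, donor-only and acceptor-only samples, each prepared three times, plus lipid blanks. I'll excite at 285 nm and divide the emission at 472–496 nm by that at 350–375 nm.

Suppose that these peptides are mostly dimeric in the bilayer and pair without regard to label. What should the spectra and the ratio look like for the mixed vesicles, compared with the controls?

Random pairing gives donor–donor, donor–acceptor and acceptor–acceptor dimers in a 1:2:1 ratio, so about half the dimeric donors have an acceptor partner. With a Förster distance of roughly 2 nm, labels at the same end of a dimer should transfer well, and neighbouring peptides will add further transfer at this high loading.

Could differences in incorporation, trapping or orientation imitate that? Overall recovery scales both bands together and cancels in the ratio. The two peptides share a hydrophobic sequence and lysine tags that bind DOPG strongly, so selective loss or much free peptide in the lumen is unlikely. Orientation should likewise be similar across identically made samples, and your triplicates will show the remaining scatter.

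After blank subtraction, donor-only vesicles should show tryptophan emission around 330–350 nm and a very low ratio. Acceptor-only vesicles should show a directly excited EDANS band near 490 nm, with a ratio that means little because its denominator is nearly zero. **The mixed vesicles should show weaker tryptophan emission, stronger EDANS emission and a clearly higher ratio than the concentration-matched sum of those two control spectra.**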